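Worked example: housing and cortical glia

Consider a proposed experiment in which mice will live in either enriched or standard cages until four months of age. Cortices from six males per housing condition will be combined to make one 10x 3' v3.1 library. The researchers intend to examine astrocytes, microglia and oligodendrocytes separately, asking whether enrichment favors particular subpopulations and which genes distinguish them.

The feature list for this experiment should omit two genes beyond the familiar mitochondrial, ribosomal, sex and dissociation sets. Cmss1 and Cdk8 can show a shared increase in all three glial types within one library. Left among the variable features, they can reshape subclusters and give the impression that housing has acted on every lineage.

The practical default is to exclude them at once, since the cost is slight and no diagnostic run is required. Make a separate Seurat object for each lineage, normalize it and identify its variable features. With the familiar sets stored in `usual`, apply the following before PCA:

```r
VariableFeatures(lineage) <- setdiff(VariableFeatures(lineage), c(usual, "Cmss1", "Cdk8"))
```

This changes the input to clustering while preserving the measurements.

Suppose that both genes then appear twice as abundant in the enriched sample. A preparation artifact could explain this, as could genuine expression in those six animals. Each cage condition has only one library, however many cells it contains. The researchers should record a difference between libraries and withhold any claim about housing until they have replicate libraries.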